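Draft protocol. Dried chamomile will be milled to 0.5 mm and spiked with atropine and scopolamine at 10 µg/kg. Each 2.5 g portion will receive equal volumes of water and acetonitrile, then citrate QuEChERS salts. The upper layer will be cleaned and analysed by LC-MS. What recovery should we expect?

Comments. Only part of the mixture goes forward, and a target concentrated in the remainder will read low. Crab hormone stores can look emptied simply because dissection leaves their richest regions behind.

Here the remainder is the water layer, which probably retains these alkaloids because they are protonated at citrate pH. Hydration markedly lowers their signal in spiked tea. I suspect low recovery in chamomile too, so light contamination could be missed. Start without water:

1. Shake 2.5 g with 20 mL of acetonitrile alone for 30 minutes, then add 1.6 g of salts.
2. Run hydrated portions alongside, with the same acetonitrile volume.
3. For each method, divide raw areas from blanks spiked before extraction by those from blanks spiked afterward.
4. Hydrate only if this comparison supports it.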